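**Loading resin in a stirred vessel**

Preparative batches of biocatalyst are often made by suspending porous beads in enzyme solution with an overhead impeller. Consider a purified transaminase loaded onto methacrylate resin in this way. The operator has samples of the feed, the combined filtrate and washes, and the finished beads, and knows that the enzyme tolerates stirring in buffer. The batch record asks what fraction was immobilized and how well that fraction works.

Both entries should rest on protein measurements. Stirred beads may inactivate dissolved enzyme even when stirring alone is harmless, so the disappearance of activity does not establish attachment.

Measure total protein and activity in the feed and in the combined filtrate and washes. Blank the protein assay with buffer stirred with resin, check that nothing has precipitated, and assay the beads under matching conditions. Take the protein missing from the liquid as bound.

**Yield = bound protein / feed protein**

**Effectiveness = bead activity / (bound protein × feed specific activity)**

Suppose 1,000 mg and 5,000 U go in, 750 mg and 2,750 U come out, and the beads show 500 U. Yield is 25% and effectiveness is 40%. Activity alone would suggest 45% and 22%. The fall from 5.0 to about 3.7 U/mg exposes the inactivation.

Distortion is greatest when little binds. Its size is poorly established across carriers, so compare specific activities for each process. These formulas require nearly pure enzyme, because resin may bind selectively from a crude extract.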